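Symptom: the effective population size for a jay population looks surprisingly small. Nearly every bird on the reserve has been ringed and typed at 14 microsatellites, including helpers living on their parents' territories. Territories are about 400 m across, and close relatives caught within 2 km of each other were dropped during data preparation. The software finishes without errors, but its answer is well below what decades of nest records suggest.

Possible cause: the exclusion distance spans five territories. It is easy to overlook, because deleting siblings should push a sibship estimate of effective size (Ne) upward. In almost fully sampled wolves, however, thinning well past territory scale can take off a third to nearly a half. The evidence is limited and may not extend to birds, so test it directly.

Fix: restore the deleted birds and analyse one generation at a time. Identify first-degree pairs with a threshold simulated from your allele frequencies, and remove one member only where they lie within about 400 m. Run COLONY in full-likelihood mode with the jays' mating system. Repeat at 200 m, 800 m and 2 km, listing estimates beside sample sizes. If random subsamples of matching size fall similarly, suspect a sample-size effect.

Verification: work out Ne = (kN − 1)/(k − 1 + V/k), where N counts territory-holding adults and k and V are the mean and variance of offspring acquiring territories over completed lifetimes. Adopt the distance that tracks this figure over successive periods. The European wolf shortcut, that Ne roughly equals the number of packs, needs separate calibration for jay families.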